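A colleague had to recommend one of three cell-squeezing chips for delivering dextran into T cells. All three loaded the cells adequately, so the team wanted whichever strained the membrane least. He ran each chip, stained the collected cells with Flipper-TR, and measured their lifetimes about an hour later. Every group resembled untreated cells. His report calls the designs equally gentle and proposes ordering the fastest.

Ordering on this basis could select the harshest chip. A tension response can fade within about ten minutes, so recovered cells from very different devices could look the same an hour later.

The comparison needs repeating with staining first and fixation at the outlet, which can retain lifetime differences until imaging. He should incubate live cells in 1 µM probe (40 minutes, 37 °C), squeeze them, and get them into 4% paraformaldehyde within about a minute. That delay must match across chips, or the ranking may reflect tubing transit time. After 15 minutes at room temperature and two rinses, he can image equators on poly-L-lysine glass on a uniform schedule and extract the photon-dominant lifetime from a two-exponential fit.

Untreated cells and ten-minute recovery samples need identical fixation. So does an osmotic pair in full-strength and half-strength PBS, caught during swelling, since the procedure is unproven in T cells. If swelling reads higher, he can favour the chip with the smallest immediate rise over fixed untreated cells. Otherwise, the order should wait for faster fixation or live measurements.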